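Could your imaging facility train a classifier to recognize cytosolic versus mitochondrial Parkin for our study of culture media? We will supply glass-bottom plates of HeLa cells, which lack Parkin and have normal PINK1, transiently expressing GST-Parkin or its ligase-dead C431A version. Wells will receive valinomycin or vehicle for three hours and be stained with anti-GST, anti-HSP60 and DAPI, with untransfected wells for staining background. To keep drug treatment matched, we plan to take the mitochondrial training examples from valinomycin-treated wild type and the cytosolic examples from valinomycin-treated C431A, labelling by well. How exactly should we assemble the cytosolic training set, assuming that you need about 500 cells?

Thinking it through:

Labelling by well requires nearly every transfected C431A cell to have cytosolic Parkin. That is the usual expectation, because robust recruitment relies on Parkin adding ubiquitin that PINK1 then phosphorylates, and HeLa cells have no endogenous Parkin to supply that activity. Untransfected cells are a smaller problem, since the background wells provide a threshold for excluding them.

However, the mutant still binds phosphorylated ubiquitin, and valinomycin still activates PINK1, which can phosphorylate ubiquitin already on mitochondria. This sparse signal normally recruits little inactive Parkin. Here the tag matters, because GST dimerizes. Two linked Parkin molecules could bind much more persistently than one, reducing the need for amplification. Treated GST-C431A could therefore be partly or substantially mitochondrial. This is a mechanistic inference rather than a certainty, but it would teach the classifier to call real recruitment cytosolic.

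Vehicle-treated wild type is a safer source, because polarized mitochondria accumulate little PINK1 and the construct matches the positive class. Its drawback is that valinomycin changes mitochondrial shape, which a classifier could learn in place of localization. Withholding the HSP60 and DAPI channels from the classifier should reduce that shortcut, while HSP60 remains available for checking labels.

The cytosolic set should therefore consist of about 500 vehicle-treated cells expressing wild-type GST-Parkin, drawn evenly across wells, independent transfections and the media under study. Select cells above staining background, unsaturated and spanning the same expression range as the positives. Confirm individually, blind to treatment, that GST is diffuse without enrichment on HSP60, and apply the corresponding check to the mitochondrial examples, since recruitment will not occur in every cell. Train on the GST channel alone. Keep valinomycin-treated C431A out of training, and treat its localization as something to be measured.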